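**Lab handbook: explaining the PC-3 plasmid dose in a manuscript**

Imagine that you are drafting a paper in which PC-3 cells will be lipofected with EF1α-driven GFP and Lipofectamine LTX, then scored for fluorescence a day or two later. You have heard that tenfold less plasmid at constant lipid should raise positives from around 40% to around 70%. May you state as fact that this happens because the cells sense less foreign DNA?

No. The gain is established, but that cause is only likely.

1. Report both amounts, 0.1 µg of plasmid and 2.75 µL of lipid per well of a 24-well plate, because readers need both to reproduce the gain.
2. Offer weaker innate sensing as the probable explanation, since transcripts of one interferon drop, although most antiviral genes stay induced.
3. Mention the tenfold higher lipid-to-DNA ratio, because it could improve delivery by itself.
4. Write: "Less plasmid increases the positive fraction, probably through weaker innate sensing, although the higher lipid-to-DNA ratio could be responsible."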